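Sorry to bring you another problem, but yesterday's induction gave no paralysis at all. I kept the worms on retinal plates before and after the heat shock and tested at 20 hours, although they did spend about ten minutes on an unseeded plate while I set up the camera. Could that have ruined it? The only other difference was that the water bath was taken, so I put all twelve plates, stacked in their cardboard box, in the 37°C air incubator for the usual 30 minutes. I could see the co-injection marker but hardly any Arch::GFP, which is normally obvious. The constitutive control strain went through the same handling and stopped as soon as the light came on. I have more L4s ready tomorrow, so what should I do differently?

The worms almost certainly never got hot enough. Air transfers heat much more slowly than water, and twelve stacked plates in cardboard would stay well below 37°C for most or all of those 30 minutes. That explains the faint Arch::GFP, while the marker shows the transgene is still there. Ten minutes off food wouldn't deplete retinal or remove GFP, and your constitutive control shows that the retinal, light and handling were fine.

Tomorrow, go back to the water bath at your usual temperature for 30 minutes, with plates sealed in Parafilm and unstacked so each touches the water. If it's taken, use a tub of water prewarmed in the incubator, checked with a thermometer. If you must use air, spread the plates in a single layer on a prewarmed metal shelf without the box. Put a probe in the agar of a spare plate and start timing when it nears your usual temperature, which may mean about an hour in total.

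Keep them on retinal and test at 20 hours as before, but check for GFP before setting up the camera. It usually appears within four to six hours, giving you time to shock a reserved plate. If it stays faint after a proper water bath shock, the array may have silenced, and I'd thaw a fresh stock.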